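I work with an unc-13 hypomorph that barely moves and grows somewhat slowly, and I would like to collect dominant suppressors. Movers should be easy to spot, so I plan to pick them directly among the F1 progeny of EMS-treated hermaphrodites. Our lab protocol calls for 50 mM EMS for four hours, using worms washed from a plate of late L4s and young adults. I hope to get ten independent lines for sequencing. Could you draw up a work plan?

Make one major change: treat the parents as L2 larvae.

An ethylated guanine can go through several replications before it mispairs. With older parents, the mutation may not appear until the F1 embryo is dividing, so a worm can move well yet have no suppressor in its germline. Expect most candidates from adults to be dead ends. Early exposure lets mutations become fixed while the parent's germline divides, and nearly all fertile candidates should then transmit.

1. Bleach gravid adults, hatch the eggs overnight without food, and feed the arrested larvae together. This keeps older animals out.
2. Time your strain on a pilot plate. Wild type is L2 about 16–24 hours after feeding at 20°C, but yours may lag. Since it hardly moves, watch for the pause in pumping that marks the first molt.
3. Apply EMS after that molt, with your usual safety precautions. L1 to L3 is acceptable. A pale vulval crescent indicates L4, which is later than you want.
4. Distribute the parents over many plates, and look for movers repeatedly across the whole brood.
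5. Single several movers per positive plate, since some will be sterile, but credit each plate with only one independent line. Large jackpots are uncommon, and a mutation usually appears in just a few siblings.
6. Score every F2 brood. About three-quarters movers indicates a heterozygote, all movers can indicate a homozygote, and none suggests a mosaic.
7. Divide the number of candidates with moving F2s by the number of fertile candidates. If this fraction is low, treat earlier. Judge batches by independent heritable lines per treated parent.

Mosaicism is an inference from failed transmission. The cost of using L4s is smaller and less certain than that of using adults, and L2's edge over L1 or L3 is tentative. Step 7 lets you compare stages in your own strain.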